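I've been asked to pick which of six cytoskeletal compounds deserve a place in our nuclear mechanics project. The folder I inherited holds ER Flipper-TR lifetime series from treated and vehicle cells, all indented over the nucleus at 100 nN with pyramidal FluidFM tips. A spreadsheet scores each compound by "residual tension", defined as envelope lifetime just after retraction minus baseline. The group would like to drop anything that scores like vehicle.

I can't drop compounds on that score. It assumes retraction simply removes the load, yet pulling out a pyramid seems to stress the cell again, sending envelope and ER lifetimes above their held values. The "residual" would then mix loading with a second stimulus.

I'll split it for each cell, keeping envelope, ER and contact site apart. Loading is indented lifetime minus baseline. Withdrawal is the first value after retraction minus the last in contact. Before calling a positive withdrawal value probable stress, I need it to exceed both untouched-cell drift and creep under an equally long hold.

Even that won't rescue the shortlist, because pyramids can hide an actin effect altogether. What matters most is rerunning compounds and vehicle with sharpened cylinders, which load more locally and avoid the extra rise. I'll request similar stiffness, a 1 µm aperture and a 50° bevel, and keep hold time and retraction speed constant.

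The evidence behind this is narrow, so I'll pilot both shapes with an actin disruptor first. Meanwhile, compounds resembling vehicle stay marked as unresolved.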